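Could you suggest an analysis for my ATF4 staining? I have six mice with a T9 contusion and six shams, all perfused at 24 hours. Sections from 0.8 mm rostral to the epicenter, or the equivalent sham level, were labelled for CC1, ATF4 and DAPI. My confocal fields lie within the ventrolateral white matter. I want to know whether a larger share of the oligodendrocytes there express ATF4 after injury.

Use CC1 to identify your oligodendrocytes as usual. Its identity problem after acute contusion concerns grey matter near the lesion, where neurons can become positive. Your fields are in white matter, where it remains usable. With the group labels hidden, mark each CC1-positive cell body around a DAPI nucleus and score ATF4 against a fixed threshold. Divide double-positive cells by all CC1-positive cells for each mouse, then compare the groups with mice as the replicates. A rise would support increased ATF4 expression in oligodendrocytes of the ventrolateral white matter.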